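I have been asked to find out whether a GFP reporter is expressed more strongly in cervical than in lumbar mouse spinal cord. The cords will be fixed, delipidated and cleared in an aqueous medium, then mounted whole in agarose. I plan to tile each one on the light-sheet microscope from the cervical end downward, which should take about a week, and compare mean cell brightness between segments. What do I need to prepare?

A quick comparison could show me a cervical-to-lumbar gradient that the mouse never had. GFP in cleared cord fades over days of imaging in plain matching solution, and my lumbar tiles would always come last. More animals would only repeat the same bias.

So the medium matters most. With 1% EDTP (Quadrol), the signal in this preparation looks steady across a week of tiling. After removing lipids, I need, per 100 g of solution, 25 g urea, 22.5 g sucrose, 22.5 g antipyrine, 10 g triethanolamine and 1 g EDTP, with water for the remainder. The 2% agarose must be made in that same solution. If the chamber bath is aqueous, I'll add EDTP there too, though it is only a guess that this guards against washout.

I should measure cord dimensions and refractive index with the additive present. I also want modest laser power, since GFP can still bleach.

I'll put EDTP in both the solution and the gel for every cord, and book the microscope once those measurements are done.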